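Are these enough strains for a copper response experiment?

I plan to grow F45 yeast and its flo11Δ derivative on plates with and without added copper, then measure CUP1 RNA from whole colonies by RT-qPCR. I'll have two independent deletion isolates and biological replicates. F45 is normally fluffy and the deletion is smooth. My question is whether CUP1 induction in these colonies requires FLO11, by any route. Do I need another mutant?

No, those strains answer your question.

An extra mutant matters when someone uses flo11Δ to stand for smooth colonies in general. On ordinary YPD, F45 loses its fluffy structure when either FLO11 or CIS3 is deleted, but the FLO11 deletion disturbs expression much more. Anyone estimating the effect of visible smoothness should therefore include cis3Δ, checking it first on a new medium such as yours.

You are asking whether induction requires FLO11 by any route. Removing that gene and comparing with the parent is the direct test, and even an effect passing through colony structure would count toward your answer.

Grow all the strains in the same batch and harvest them at the same age. Normalize CUP1 to reference genes that are stable across your strains and treatments. Calculate induction with copper relative to no added copper within each strain, then compare the inductions between genotypes. If both deletion isolates lose the response, it requires FLO11 under your conditions, and a weaker response indicates partial dependence. Go ahead with the parent and your two flo11Δ isolates.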